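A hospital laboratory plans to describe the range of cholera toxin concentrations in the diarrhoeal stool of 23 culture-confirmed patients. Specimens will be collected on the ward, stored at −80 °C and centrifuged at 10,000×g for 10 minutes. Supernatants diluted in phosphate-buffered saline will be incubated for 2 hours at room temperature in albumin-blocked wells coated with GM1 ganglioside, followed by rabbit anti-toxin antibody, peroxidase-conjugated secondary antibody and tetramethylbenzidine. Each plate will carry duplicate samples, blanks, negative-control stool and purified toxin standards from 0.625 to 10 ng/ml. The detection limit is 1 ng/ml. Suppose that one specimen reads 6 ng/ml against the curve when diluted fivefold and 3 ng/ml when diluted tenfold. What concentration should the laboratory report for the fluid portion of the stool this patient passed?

Correcting for dilution, I get 30 ng/ml from both 6 × 5 and 3 × 10, and both readings are above the detection limit and within the standards.

The standards are purified toxin, whereas the specimen brings mucus, bile salts and possibly gangliosides that compete with the coated GM1. A buffer blank would not cancel that interference. However, substantial inhibition should ease on dilution, making the tenfold result higher after correction. The agreement argues against much of an effect.

Toxin lost before dilution would lower both readings equally, so I have to consider stool proteases separately. The B pentamer, which binds GM1 and supplies much of the antibody signal, is very resistant to proteolysis, and nicking of the A subunit leaves it intact. With reasonably prompt freezing at −80 °C, I expect little loss. Toxin attached to shed cells will be pelleted, but that lies outside the fluid portion being measured.

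I would report 30 ng/ml of immunoreactive cholera toxin in the stool supernatant.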